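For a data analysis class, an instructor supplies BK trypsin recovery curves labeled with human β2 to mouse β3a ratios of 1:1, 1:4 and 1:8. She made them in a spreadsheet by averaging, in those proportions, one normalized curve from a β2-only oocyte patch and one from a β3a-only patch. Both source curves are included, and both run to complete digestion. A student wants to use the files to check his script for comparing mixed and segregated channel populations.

**Question 1. What β2 fraction should he enter for each file?**

He should take the labels at face value, giving p = 1/2, 1/5 and 1/9.

Ratios become misleading when these two cRNAs are injected into the same oocyte. There, β2 outcompetes β3a, and equal amounts produce nearly pure β2 behavior. One then injects a 4- to 24-fold β3a excess and fits a shared advantage s in p = sQ2/(sQ2 + Q3), where Q2 and Q3 are the doses. These files, however, were combined arithmetically after recording. No subunits competed, and normalization removed differences in patch size. The weights are the true fractions, so he needs no correction and can keep the 1:1 file.

**Question 2. How does he carry out the comparison?**

First, he checks that each source curve levels off at one. Second, he fits each with f = [1 − exp(−t/τ)]^n, where t is cumulative trypsin exposure. An exponent near four supports full occupancy. Third, he confirms that the time constants differ, because otherwise the models coincide. The β2 value, τ2, should be roughly seven times the β3a value, τ3.

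Fourth, he calculates a = exp(−t/τ2) and b = exp(−t/τ3) at every time point. Fifth, he uses each known p to compute the mixed prediction, f = [1 − pa − (1 − p)b]^4, and the segregated prediction, f = p(1 − a)^4 + (1 − p)(1 − b)^4. Finally, he subtracts each prediction from the supplied curve, plots the residuals and sums their squares for each ratio. Nothing further needs fitting.

**Question 3. Which answer should the script give, and what would it mean?**

It should favor segregation, because a weighted average of two pure populations is exactly what that model describes. If it does not, he should inspect his code and his fits to the source curves, leaving the fractions unchanged. Success shows that the script recognizes a known segregated case. It says nothing about how the subunits assemble when they share a cell.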